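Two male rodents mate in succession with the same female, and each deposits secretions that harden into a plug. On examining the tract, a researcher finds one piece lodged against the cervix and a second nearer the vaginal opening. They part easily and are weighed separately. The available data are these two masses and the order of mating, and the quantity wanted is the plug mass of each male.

Treat both individual masses as unmeasurable, and obtain plug sizes from separate single matings. The reason follows from how the pieces form.

The first male deposits a mass P, of which an amount L is lost. The second deposits Q, of which an amount m joins the remnant at the cervix. Even if all of Q is recovered, the cervical mass C and rear mass R are

C = P − L + m

R = Q − m.

Thus R understates the second plug by m, and C overstates the first male's retained material by exactly as much. Adding them cancels m, but C + R = P − L + Q still isolates neither male. Easy separation does not make m zero, because cleanly divided bank vole plugs can carry both males' protein in the cervical piece. The evidence is too sparse to supply a standard value for m, and mixing in another species must be checked by isotope labelling.

Accordingly, record C, R and their sum, exclude the case from individual mass analyses, and report the exclusion. Allow each male at least a week's rest before his single mating, or use seminal vesicle mass after confirming that it predicts single-male plug mass in your animals.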